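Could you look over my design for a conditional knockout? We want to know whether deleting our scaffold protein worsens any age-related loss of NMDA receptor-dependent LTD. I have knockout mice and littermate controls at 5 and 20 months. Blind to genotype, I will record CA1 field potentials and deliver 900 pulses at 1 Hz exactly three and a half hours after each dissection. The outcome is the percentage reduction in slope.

Your fixed delay probably catches slices while their ability to express LTD is still developing. That takes hours and is slower in older tissue, so identical timing can yield a deficit that later goes away. The deletion might alter the pace too. Move induction to roughly 5–7 hours post-dissection, with similar times in all four groups. Since this guidance rests on limited rat data, first chart LTD across several delays for each age and genotype. Judge capacity only in a period when every group has reached its plateau.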